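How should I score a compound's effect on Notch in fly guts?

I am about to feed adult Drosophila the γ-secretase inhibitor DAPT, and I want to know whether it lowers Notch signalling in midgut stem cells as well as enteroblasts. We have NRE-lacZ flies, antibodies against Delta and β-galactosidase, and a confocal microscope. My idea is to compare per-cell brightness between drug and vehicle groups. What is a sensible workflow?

**Best answer:** Get E(spl)mβ-lacZ before you start feeding. NRE-lacZ, also called Su(H)GBE-lacZ, already reads as background in untreated stem cells, so even complete inhibition there would look like no effect. Those cells do have low Notch activity. The mβ reporter generally picks it up, along with a far stronger enteroblast signal.

1. Set up drug and vehicle groups carrying mβ, plus flies without any reporter to reveal staining background.
2. Add a genetic benchmark by combining the reporter with Notch RNAi, esg-Gal4 and temperature-sensitive Gal80. Rear at 18°C, then hold adults at 29°C for up to a week. Give all groups that temperature history, and keep reporter copy number equal among carriers.
3. Stain for Delta, β-galactosidase and DNA. Score small Delta-positive cells as stem cells and adjacent Delta-negative progenitors as enteroblasts, preferably with esg-driven GFP. Both express mβ, so lacZ positivity cannot identify either.
4. On pilot guts, find settings that lift untreated stem cells clear of background. Add a lower, cross-calibrated exposure if enteroblasts saturate.
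5. Take each cell's mean within an eroded three-dimensional mask, and subtract the median of equivalent reporter-free cells.
6. Plot every value beside the controls. A cutoff suited to enteroblasts would erase the signal you want to test.

Before interpreting the drug, verify that RNAi takes stem cells to about background. Also check that vehicle-fed stem cells away from bright enteroblasts carry signal. Losing Notch produces stem-like clusters and removes bright neighbours, so reduced spillover could mimic inhibition.

The evidence for this reporter is qualitative, so do not convert dimming into percent inhibition. β-galactosidase is also stable, and a brief treatment may leave staining unchanged even when transcription has fallen. Check several feeding durations in your own flies.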